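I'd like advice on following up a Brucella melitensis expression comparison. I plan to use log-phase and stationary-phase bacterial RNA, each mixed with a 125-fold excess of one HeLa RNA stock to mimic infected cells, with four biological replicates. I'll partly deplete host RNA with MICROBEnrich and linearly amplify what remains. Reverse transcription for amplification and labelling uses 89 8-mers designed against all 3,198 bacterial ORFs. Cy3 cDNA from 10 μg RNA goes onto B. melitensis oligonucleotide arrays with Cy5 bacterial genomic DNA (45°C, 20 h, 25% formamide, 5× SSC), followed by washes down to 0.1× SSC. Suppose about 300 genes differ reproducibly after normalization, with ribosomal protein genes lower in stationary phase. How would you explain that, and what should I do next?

The likely explanation is a real growth-phase response. As nutrients run short and growth slows, Brucella needs fewer new ribosomes and reduces ribosomal protein transcription, partly through the stringent response. Changes in about 300 genes, roughly 9% of the ORFs, are quite plausible.

The 8-mers will also copy some leftover HeLa RNA, so could host cDNA account for the pattern? It would have to bind bacterial probes through the 0.1× SSC wash and also differ systematically between phases. Both groups receive the same HeLa stock at the same excess and undergo the same depletion. Any surviving host signal should therefore be similar in both, slightly compressing fold changes at affected spots. It would not produce a reproducible, coordinated fall in ribosomal protein genes.

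Next, group the genes by operon and pathway, looking at translation, energy metabolism, stress responses and the virB system. Confirm about a dozen, spanning both directions, by RT-qPCR on unamplified RNA with references stable across phases. Then choose the strongest regulatory candidates and follow their expression along the growth curve.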